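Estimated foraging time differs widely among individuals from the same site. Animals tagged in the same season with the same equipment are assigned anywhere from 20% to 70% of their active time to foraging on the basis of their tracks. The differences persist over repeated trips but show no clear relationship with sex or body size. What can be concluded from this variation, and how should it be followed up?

You can conclude that individuals differ consistently in their tracks, but not yet that they differ this much in foraging time. My best bet is that they search at different scales or use different habitats or tactics, and the classifier recognises some better than others. A shared model with one search state can count broad, loose searching as travel, so an animal searching widely or feeding on the move scores too low. Specialisation need not be related to sex or size.

I would follow up in this order.

1. Check data quality. Plot each animal's percentage against fix success, location error and the time classed as inactive. Identical tags perform differently in different habitats, and jitter at rest can resemble foraging. If there is a relationship, filter the tracks, standardise the interval and refit.

2. Inspect the three highest and three lowest scorers. Map their classified tracks, looking for winding stretches labelled travel, and compare their step and turn distributions.

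3. Compare two hidden Markov models pooled across animals, one with search and transit, the other with focused search, broad search and transit. BIC tends to favour extra states, so keep the third only if it maps coherently and confines transit to fast, directed movement. Recalculate each animal's focused, broad and total search, and see how much spread survives. If some still fit poorly, allow individual differences in movement parameters, though states become harder to compare.

4. Account for where they go. Distant patches mean more commuting and a lower percentage for the same effort, so compare absolute foraging hours too. Estimate repeatability across trips with a mixed model, with individual as a random effect, before and after adding habitat and trip distance. A large drop suggests that consistent site choice explains much of the pattern.

5. Validate against independent evidence of feeding, since broad search could include slow travel. Accelerometers, cameras or dive records from about five animals at each extreme would be a useful start. If retagging is impossible, diet samples or stable isotopes can support specialisation, although they cannot confirm time budgets.

If the differences survive validation, relate them to mass gain or breeding success, because long foraging times can reflect either poor returns or high demand. Until then, report the measure as time in area-restricted movement at each scale, with uncertainty for each animal.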